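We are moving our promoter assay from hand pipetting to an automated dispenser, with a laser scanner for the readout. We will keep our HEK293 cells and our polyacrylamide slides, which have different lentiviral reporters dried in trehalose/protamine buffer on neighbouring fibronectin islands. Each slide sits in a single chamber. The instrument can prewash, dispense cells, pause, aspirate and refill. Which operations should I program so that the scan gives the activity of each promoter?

Program only the cell dispense and the pause. Disable the prewash and the aspirate-and-refill cycle, because rinsing these arrays before seeding or after attachment increases cross-contamination between islands. Dispense cells at 40% confluence onto the fresh print, pause for 30 minutes at room temperature, then incubate without exchanging the medium. Expect a few cells to carry a neighbour's reporter anyway, and mask unusually bright patches before averaging the scan. Leave even the gentlest wash setting off unless it outperforms unrinsed slides from the same print run.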